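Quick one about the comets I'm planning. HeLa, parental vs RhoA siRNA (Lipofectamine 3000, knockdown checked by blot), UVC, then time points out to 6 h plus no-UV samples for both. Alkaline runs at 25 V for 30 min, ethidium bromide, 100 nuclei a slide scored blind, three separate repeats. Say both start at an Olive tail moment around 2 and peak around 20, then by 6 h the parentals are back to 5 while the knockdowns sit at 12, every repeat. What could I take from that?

A HeLa cell hit by UVC acquires mainly photoproducts, with few direct breaks. Within minutes, excision repair starts cutting out the lesions, leaving gaps until synthesis and ligation close them. The alkaline tail reports those open intermediates, plus breaks at stalled forks. At 6 h, parental cells retain about 3 of their 18 induced units, while knockdowns retain 10.

The knockdown cell has also taken up lipid and RNA, which could stress it regardless of target. That exposure typically precedes irradiation by two or three days, however, and the matching baselines and peaks show neither extra background damage nor an obviously altered initial response. Transfection would have to leave both untouched while tripling the residual signal, which is unlikely at ordinary doses. A non-targeting siRNA is a sensible confirmation, and a second RhoA sequence or rescue would address off-target silencing.

During the wait, a cell could also begin apoptosis and fragment its own DNA. Raising the mean from 5 to 12 would take roughly an extra tenth of nuclei with very large tails. These would stand out as a separate hedgehog population in the existing images, so they are unlikely to mislead unnoticed.

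The reasonable reading is that RhoA knockdown slows the resolution of UVC-induced strand breaks, with similar peak break levels. This supports a role for RhoA in recovery from UV damage. It does not identify the affected step or directly show slower photoproduct removal, which would need a CPD or 6-4 photoproduct time course.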